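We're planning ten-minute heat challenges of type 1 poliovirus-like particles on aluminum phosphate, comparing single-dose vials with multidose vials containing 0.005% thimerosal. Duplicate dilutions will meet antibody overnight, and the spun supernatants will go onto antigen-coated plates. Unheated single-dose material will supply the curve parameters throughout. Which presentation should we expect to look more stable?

Only one presentation resembles your calibrator, and a sample's extra ingredients can muffle the detection reaction itself. Seawater chemists meet this when one class of surfactant hides another from their dye, probably by binding it.

Your thimerosal reaches the plate, lowering maximum signal and changing the slope, apparently through the coating antigen or antibody. Since paler wells imply more antigen, the multidose vials could look better than they are. I can't say which would appear to win, but thimerosal actually makes these particles less heat-stable, and you might miss that.

Read heated multidose samples against unheated multidose material, kept at 4 °C and diluted identically in the same run. Fix plateaus and slope separately for each presentation, and compare their values of 100 × reference EC50/sample EC50.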